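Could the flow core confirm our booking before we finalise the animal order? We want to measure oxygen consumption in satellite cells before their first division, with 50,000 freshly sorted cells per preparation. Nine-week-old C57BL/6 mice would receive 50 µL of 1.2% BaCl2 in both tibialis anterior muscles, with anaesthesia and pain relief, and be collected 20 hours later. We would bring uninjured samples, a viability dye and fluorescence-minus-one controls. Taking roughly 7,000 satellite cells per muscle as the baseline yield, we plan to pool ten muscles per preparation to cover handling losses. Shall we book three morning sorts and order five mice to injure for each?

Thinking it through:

Does the arithmetic work? Ten muscles at 7,000 cells each give 70,000. You need 50,000, so you can lose just under 30 percent. That assumes an injured muscle yields as many cells as the baseline.

Will proliferation help by 20 hours? No. Satellite cells generally take well over a day to complete their first division. Your timing suits the biological question, but any cells lost will not yet have been replaced.

Does barium chloride spare them? It is often treated as an injury to fibres alone. Barium blocks potassium channels, and the fibres depolarise, overload with calcium and die. But satellite cells sit directly against those fibres. They face the same injection, followed by necrosis, damaged capillaries and inflammation. A 50 µL dose reaches much of a tibialis anterior. Successful regeneration later only shows that enough cells survive to expand. I think substantial early loss is a real risk.

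Could easier digestion make up for it? Damaged tissue may release cells more readily, but I would not count on that. Debris and infiltrating leukocytes make clean sorting harder, and activation can shift surface markers. Do the controls solve this? They help you set gates and exclude dead cells, but they cannot restore the missing ones.

How much would it matter? Suppose the yield halves, which is a planning assumption. Ten muscles would give 35,000 cells before further handling losses. You would need about twenty muscles to recover your original margin.

I think five mice per preparation is more likely than not to fall short, though I am unsure by how much. Please hold the final order and first sort two or three injured mice at 20 hours, counting live cells recovered per muscle. Set the pool size from that count. Meanwhile, reserve the three mornings provisionally, with sorting time and budget for about ten injured mice each.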